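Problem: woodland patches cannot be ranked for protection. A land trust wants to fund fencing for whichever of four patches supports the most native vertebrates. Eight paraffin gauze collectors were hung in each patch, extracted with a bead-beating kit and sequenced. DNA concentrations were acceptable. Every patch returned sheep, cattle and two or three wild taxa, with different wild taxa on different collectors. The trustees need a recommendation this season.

Most people would first sequence more deeply, or rank the patches on the counts they have. Extra reads cannot restore DNA lost before sequencing, and such sparse lists can put patches in almost any order. The livestock offer no reassurance, because poor workflows can pick them up just as well as good ones.

Suspect the combination of collector and kit. Even at its best, paraffin gauze may reveal only about half the taxa obtainable from dry cotton with DNeasy Blood & Tissue. Replace both components, as cotton loses much of its value with other kits. Do not move to adhesive plate seals, which bring non-specific PCR bands that resist troubleshooting.

To rebuild the ranking, take these steps.

1. Resurvey every patch with the same number of collectors, preferably above twelve. Use dry sterile cotton gauze, about 7.5 by 7.5 cm, on decontaminated steel rings.
2. Suspend them from branches over the same two days, exposed to settling and wind-carried dust. Keep them at −20°C afterwards.
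3. Put each whole gauze through DNeasy Blood & Tissue, lysing for one hour and omitting bead beating. Make two 50 µL elutions, the first after a five-minute incubation.
4. Amplify with a general vertebrate assay and a human-blocked mammal assay. Try 40 cycles, adjust until the products are clean and correctly sized, and combine triplicates for sequencing.
5. Set domestic animals aside, and keep the old samples out of the comparison. For each patch, calculate native taxa per collector and draw an accumulation curve.
6. Compare patches at equal effort. Where curves keep rising, deploy more collectors and call the ranking provisional.

Tell the trustees that an undetected species may still be present. The recommended pairing has had little testing across habitats, and area and mounting may explain part of its benefit. To verify it locally, place same-sized collectors together in one patch and randomise their extraction.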